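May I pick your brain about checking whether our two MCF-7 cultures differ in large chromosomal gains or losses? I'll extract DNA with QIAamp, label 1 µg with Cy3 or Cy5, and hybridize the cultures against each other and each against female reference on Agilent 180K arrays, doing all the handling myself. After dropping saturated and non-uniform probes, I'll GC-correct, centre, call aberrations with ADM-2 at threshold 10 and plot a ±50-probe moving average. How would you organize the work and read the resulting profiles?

With about 180,000 probes, some will look different by chance, so the first question is whether noise could imitate a large event. Your moving average spans 101 probes, roughly 1.5 Mb. If single-probe scatter is around 0.2 log2 units, independent noise falls to about 0.02. A change from three copies to four gives about 0.4. Together with the stringent ADM-2 threshold of 10, that makes random noise a very unlikely source of differences spanning many megabases.

Correlated GC or dye waves don't average away so easily, but they are usually shallow, and you have both GC correction and three comparisons to check against one another. Centring also deserves a look, because MCF-7 is highly aneuploid and zero won't mean two copies. A centring error shifts the whole profile, however, so it is distinguishable from a local step with clear boundaries.

Your design should answer the question. Harvest both cultures at similar confluence, record their passages, check DNA purity and integrity, and label and hybridize everything in one batch. Keep the same female reference in the same dye on both reference arrays. Check that the derivative log ratio spread is around 0.2 or lower, treating values above 0.3 cautiously, and run ADM-2 on the corrected, unsmoothed data.

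Read the direct comparison first. Shared aberrations cancel there, so matching cultures give a flat line, while differences appear as sustained, called steps. Both reference profiles should show abundant MCF-7 changes, including the 17q23 and 20q13 amplifications. Accept a difference when the direct profile agrees in position, sign and approximate size with one reference profile minus the other, and treat shallower concordant steps as possibly subclonal. A flat direct profile means no detectable large relative gains or losses, although balanced rearrangements, uniform ploidy changes and rare subclones would remain invisible.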